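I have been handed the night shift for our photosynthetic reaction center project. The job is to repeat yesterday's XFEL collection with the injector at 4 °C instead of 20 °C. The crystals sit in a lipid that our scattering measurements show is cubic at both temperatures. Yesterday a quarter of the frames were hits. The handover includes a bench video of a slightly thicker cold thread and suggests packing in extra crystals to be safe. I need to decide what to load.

I should first ask how much material each pulse will cross. Chilled cubic phase can be stiff enough to bunch up under the pulses instead of snapping off, and the bench video cannot show that. Those lumps might nearly double my hits without any extra crystals.

So I will load the existing mixture, film it warm and cold with the beam firing, and average dozens of widths for the cold-to-warm ratio r. Yesterday's occupancy was −ln(0.75), or 0.29 crystals per shot, making my forecast H = 1 − exp(−0.29r).

Suppose r is 2. I would get about 44% hits, and the share holding one crystal, −(1 − H)ln(1 − H)/H, would slip from 86% to 74%. That would look worrying on the monitor, yet single-crystal frames would climb from 22% to 32% of all shots. Indexed frames per shot is therefore what I will log.

This behavior has little testing behind it, so I will run a brief pilot. If indexing falls far below my estimate, I will look for false hits, damaged crystals and sharp lipid or ice rings.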